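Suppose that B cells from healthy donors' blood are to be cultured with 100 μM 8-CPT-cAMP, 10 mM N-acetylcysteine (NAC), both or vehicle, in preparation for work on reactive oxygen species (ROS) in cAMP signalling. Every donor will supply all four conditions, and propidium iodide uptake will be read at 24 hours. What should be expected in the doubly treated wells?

Spontaneous death varies between donors, but each donor provides a matched baseline. More relevant is the use of an inhibitor in the presence of another active compound. Should the two interact to change survival, their joint effect could be mistaken for the consequence of removing the inhibitor's target.

This very pair causes that trouble in B-cell precursor leukemia cells. It triggers heavy apoptosis, apparently independently of scavenging, and makes cAMP protection seem to require ROS. Work on those cells should use ascorbate and assess toxicity with scavenger and agonist together.

The artefact needs susceptible cells as well as both compounds, however, and the cells here are normal blood B cells, which do not show the lethal interaction. Expect no marked excess of death in the combined wells over the single treatments. NAC can remain the scavenger, and the four conditions can be run as planned.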